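Coral eggs in a sperm-permeable container on a reef may begin dividing without any neighbor's help. Their parent's own sperm can fertilize them, even when sealed controls show no selfing, possibly because it occurs late. Counting every embryo as a cross then exaggerates mating between colonies.

Likewise, cellulose precipitated after a polymer-grafting reaction can carry trapped polymer particles that washing won't remove. Its infrared spectrum includes them, exaggerating how much polymer is attached. In each case, two sources feed a number attributed to one.

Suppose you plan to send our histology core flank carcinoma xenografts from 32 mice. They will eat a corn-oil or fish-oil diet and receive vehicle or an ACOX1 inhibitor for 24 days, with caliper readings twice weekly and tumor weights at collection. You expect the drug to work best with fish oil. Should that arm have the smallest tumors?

Your measurements also have several sources, and cannot reveal which supplied the signal. Living cancer is your equivalent of crossed embryos or attached polymer, and everything else in the lump inflates it. Vehicle tumors won't correct for material that accumulates only with treatment, so you could wrongly conclude that neither diet helps.

On fish oil, ACOX1 inhibition can deplete cancer cells while size remains indistinguishable from controls. Fluid, necrosis and possibly stroma seem to make up the difference, though how much they hide is uncertain.

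Dead tissue can't be filtered off like polymer particles, so we identify cells individually, much as ecologists genotype larvae. Record weights before and after bisecting and draining. Request pan-keratin and adjacent H&E at three or more levels, and keep torn sections, which may come from your best responders. We will scan whole sections blind for non-necrotic, keratin-positive cells. Use their area fraction times drained weight as your primary result, with size secondary.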